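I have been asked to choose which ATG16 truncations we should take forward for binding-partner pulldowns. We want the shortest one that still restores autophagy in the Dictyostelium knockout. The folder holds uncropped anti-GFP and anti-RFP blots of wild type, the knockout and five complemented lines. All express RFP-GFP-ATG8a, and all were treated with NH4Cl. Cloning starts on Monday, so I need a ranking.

My ranking depends on scoring the right product. This reporter can lose ATG8a and persist as joined RFP-GFP, about 54 kDa, without yielding detectable free GFP. Scoring 27 kDa could make rescued and unrescued lines look equally inactive. I'll confirm that both antibodies recognize the 54 kDa band, then calculate I54 / (I54 + I70) from background-subtracted anti-GFP intensities, where I70 is the full reporter. Constructs may differ, so I'll first check that the knockout falls below wild type. Then I'll choose the shortest truncation that brings the fraction back near wild type.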